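How much can a sample tell you about what never reached the tube? Researchers releasing epithelial cells from early rhesus placenta digest the tissue in rounds. Stopping after three seems prudent, yet later rounds can give far more and purer cells, possibly because the enzyme must first clear surface material.

Gut researchers can miss their target too. Mouse intestine cultured overnight drops its villi, the tiny projections of its lining, into the medium. These can hold the whole detectable response to a stimulus, leaving the harvested tissue apparently inert. Both harvests omit a distinctive part of the specimen.

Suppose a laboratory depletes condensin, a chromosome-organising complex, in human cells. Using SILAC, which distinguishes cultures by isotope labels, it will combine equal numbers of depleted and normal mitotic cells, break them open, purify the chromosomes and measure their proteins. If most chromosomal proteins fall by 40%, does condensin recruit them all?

Again, a collection step decides what gets counted, and it may favour one kind of material. Weakened chromosomes could be left behind like the villi, lowering every protein they carry and imitating failed recruitment. In chicken cells, condensin depletion roughly halves recovery, probably through fragility. In human cells that is a suspicion to test. Lower DNA yield per mitotic cell, with unchanged nucleosome spacing after nuclease digestion, would point to poor recovery.

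Collecting more fractions helps with placenta and gut, but here it would bring back the debris that purification removes. Rescaling to histones, the proteins that package DNA, may also fail on its own. If pilot yields differ, the laboratory should purify each culture's chromosomes separately, measure their DNA with a fluorescent dye, and mix equal masses. After confirming that histone ratios are close to one, it can normalise to histone H4 and see which proteins still fall.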